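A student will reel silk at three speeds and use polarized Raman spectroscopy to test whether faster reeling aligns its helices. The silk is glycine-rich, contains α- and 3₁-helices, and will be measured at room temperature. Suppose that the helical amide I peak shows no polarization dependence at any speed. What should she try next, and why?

Model answer: The measurement averages over two classes of contributor. If classes behave oppositely, their average may describe neither. Thus trained mice tend to abandon a wrong choice when engaged and repeat it when disengaged, and the pooled record conceals the first habit.

Here the classes are the helix types, whose calculated amide I polarizations are nearly equal and opposite when both are axial. A flat result could therefore mean either disorder or cancellation, which probably occurs in some silk. Concluding that reeling aligns nothing would be premature.

Before changing speeds, she should fit both polarizations together over 1150–1750 cm⁻¹ and test the helical bands at 1266, 1241 and 1416 cm⁻¹. Since 1241 also reports β-sheets, the other two are decisive: clear polarization there indicates oriented helices, probably of both kinds. Randomness is supported only if every helical band is isotropic with small uncertainty.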